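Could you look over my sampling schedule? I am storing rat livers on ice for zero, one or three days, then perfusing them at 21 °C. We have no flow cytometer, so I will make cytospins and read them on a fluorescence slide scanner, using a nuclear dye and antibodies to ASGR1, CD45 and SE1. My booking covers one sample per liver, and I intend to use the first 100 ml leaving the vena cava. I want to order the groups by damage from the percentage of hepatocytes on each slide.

Spend your scanner time on perfusate collected at the end of recirculation. Badly damaged livers give up their intact hepatocytes late, so their opening outflow can show a percentage several times lower than that of moderately damaged livers. Slides will inherit that reversal, because it is already in the tube.

1. Send the first 100 ml out of the circuit, then recirculate about 400 ml for three hours, with identical pressure limits for all livers.
2. Mix and collect the reservoir before adding any fresh fluid.
3. Pellet at 200 g within an hour, prepare the slides and stain.
4. Score whole nucleated cells, treating those positive for ASGR1 and negative for CD45 and SE1 as presumed hepatocytes.
5. Report 100 × hepatocytes / all nucleated cells. Include counts scaled to the collected volume, since total shedding drops with injury.

Confirm that the percentage climbs with aspartate aminotransferase and declines as bile output and oxygen uptake increase. The supporting evidence is limited, so compare groups without declaring any single liver viable.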